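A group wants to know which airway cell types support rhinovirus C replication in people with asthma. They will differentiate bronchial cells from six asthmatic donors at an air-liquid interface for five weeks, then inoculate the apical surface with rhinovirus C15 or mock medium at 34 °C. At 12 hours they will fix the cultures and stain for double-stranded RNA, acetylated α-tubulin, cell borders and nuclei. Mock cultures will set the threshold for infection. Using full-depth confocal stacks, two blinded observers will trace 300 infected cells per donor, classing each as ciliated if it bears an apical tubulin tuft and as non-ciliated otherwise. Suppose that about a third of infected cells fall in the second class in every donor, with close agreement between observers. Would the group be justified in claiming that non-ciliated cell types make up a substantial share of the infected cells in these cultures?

The identification of infected cells looks reasonably secure. Double-stranded RNA marks replication, mock cultures establish the background, and cell borders in full-depth stacks make it unlikely that signal will be assigned to a neighbour or that a tuft will be missed outside the focal plane. With 300 cells from each of six donors, sampling noise cannot account for a third of the total. Blinding and close agreement show that the scoring rule is applied consistently.

The rule itself, however, defines the second class entirely by the absence of a structure, assessed after infection. A secretory cell lacks a tuft, but so does a ciliated cell that has shed or resorbed its cilia. Rhinovirus replication disrupts the cytoskeleton and can damage cilia, though findings are mixed on whether infected cells lose their tufts this soon. Twelve hours is early enough to limit wholesale destruction of the epithelium, but it allows roughly a full replication cycle, so injury to individual infected cells cannot be dismissed. Cells still developing their cilia would also fall into this class.

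These alternatives carry weight because the rhinovirus C receptor, CDHR3, is concentrated in the ciliated lineage. If the virus infected only that lineage, and a third of its hosts lacked a recognisable tuft by fixation, the result would be exactly the one described. It would recur across donors, and both observers would agree. The mock threshold offers no protection, since it calibrates the RNA signal and says nothing about what an infected cell used to look like. Asthmatic cultures may contain abundant secretory cells, but abundance does not establish susceptibility. Damage to the known host could thus be reported as the discovery of a new one.

The claim is therefore not justified, although it could still prove true. The data show that about a third of infected cells lack a tuft at 12 hours. Before assigning cell types, the group should stain parallel cultures for double-stranded RNA together with the ciliated-lineage marker FOXJ1 and secretory and basal markers, counting a cell as another type only when it is positively identified as one.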